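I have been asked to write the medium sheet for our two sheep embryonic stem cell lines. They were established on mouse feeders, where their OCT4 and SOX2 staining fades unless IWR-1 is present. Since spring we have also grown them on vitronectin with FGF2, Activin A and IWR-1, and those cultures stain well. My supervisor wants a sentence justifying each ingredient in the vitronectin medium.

I could write that IWR-1 is required, but all my evidence comes from dishes containing fibroblasts. Primed cattle cells also need it on feeders, yet keep OCT4 and SOX2 without it for at least four passages on vitronectin with FGF2 and Activin A, unless WNT is deliberately activated. The inhibitor probably counters feeder WNT, though that is an inference. Labs have had mixed outcomes, and sheep may differ, so I need my own test.

I will divide each line four ways: 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, both, and neither. Alongside, I will withdraw IWR-1 on feeders to confirm that I can detect marker loss. After four to five passages, I will count and stain.

If the untreated cells hold their markers, CHIR99021 removes them and IWR-1 prevents that, then the cells respond to WNT but meet too little to disturb them. If untreated cells lose markers, I will keep IWR-1 and look for leftover feeders or endogenous WNT. Permanent omission would also need long-term stability, karyotype and differentiation checks.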